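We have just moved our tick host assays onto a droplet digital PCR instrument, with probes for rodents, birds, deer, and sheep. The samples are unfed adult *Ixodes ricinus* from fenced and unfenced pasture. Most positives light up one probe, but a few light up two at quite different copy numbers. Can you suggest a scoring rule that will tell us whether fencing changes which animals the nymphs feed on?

Score each host as present or absent, and leave its stage open. Counting copies precisely does not reveal when they were swallowed. Remnants of larval blood can stay in midgut cells into adulthood, appearing about as readily as the nymphal meal and sometimes without it. Neither a lone signal nor the stronger of two can be called nymphal.

Run three wells per extract, as scarce template is easily missed. Accept double positives as two possible meals once blanks are clean and probe cross-reaction is ruled out. Within each pasture type, count each host once per tick and divide its detections by all host detections. Describe the results as shares of detected larval or nymphal meals.

A fencing effect in these adults could arise at either stage. Add questing nymphs to estimate larval hosts, and examine animals in both pastures for feeding nymphs to answer your actual question.

This carryover rests on little data and is not seen consistently across labs. Check it on your instrument with adults fed one blood as larvae and another as nymphs.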